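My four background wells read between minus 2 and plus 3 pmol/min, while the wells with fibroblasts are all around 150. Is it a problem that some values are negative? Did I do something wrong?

No, those readings are normal, and nothing here suggests you did anything wrong. Background wells contain no cells, so their true oxygen consumption is essentially zero, and small amounts of sensor noise and temperature drift push the calculated rate to either side of it. With background correction on, the software also subtracts the average of those wells from every well, so some of them will naturally fall below zero.

Your largest deviation, 3 pmol/min, is only 2% of your fibroblast signal, and probably smaller than the variation between your replicate wells. You can go ahead with the analysis:

1. Confirm that all four wells are assigned as background in the plate map and that background correction is on.
2. Keep all four, including the negative ones. Dropping them or setting them to zero would bias the correction.
3. Use the corrected fibroblast rates without subtracting anything further, and normalize to cell number or protein if you are comparing groups.

For your next plate, set up the background wells the same way, with the same medium volume and port injection volumes as the cell wells. One would only deserve a closer look if it sat well apart from the other three, say by 10 to 20 pmol/min, or jumped after an injection and stayed there.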